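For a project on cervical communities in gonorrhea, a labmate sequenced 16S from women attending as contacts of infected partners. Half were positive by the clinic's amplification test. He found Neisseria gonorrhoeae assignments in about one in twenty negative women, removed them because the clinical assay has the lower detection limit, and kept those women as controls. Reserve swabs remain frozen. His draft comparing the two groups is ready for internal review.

The removal is premature, because a detection limit says nothing about what the diagnostic swab collected. With half the cohort infected and 95% clinical sensitivity, about 5% of negatives would be missed infections, enough to account for his observation.

He should extract the reserve swabs separately, run replicate gonococcus-specific qPCR, and reassign confirmed women to the infected group. Blanks and women negative by both methods must show little or no positivity. The modest evidence for this approach concerns chlamydia, and 16S distinguishes Neisseria species poorly, so he must measure his own confirmation rate.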